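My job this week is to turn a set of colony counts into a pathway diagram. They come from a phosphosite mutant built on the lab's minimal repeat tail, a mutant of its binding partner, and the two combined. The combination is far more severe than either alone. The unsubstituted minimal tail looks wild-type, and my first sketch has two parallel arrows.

A shortened array is itself a mutation, so my severe strain is a triple mutant. Lost repeats can turn epistasis into strong synergy while leaving the control normal. Even matching phosphosite single mutants at both lengths would not reassure me. I will substitute every site in a native-length array at the endogenous locus, add the partner mutation, and score that double beside its singles and the wild type. If it resembles the stronger single, the evidence favors one arrow. Parallel arrows stay a candidate if the enhancement persists at native length.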